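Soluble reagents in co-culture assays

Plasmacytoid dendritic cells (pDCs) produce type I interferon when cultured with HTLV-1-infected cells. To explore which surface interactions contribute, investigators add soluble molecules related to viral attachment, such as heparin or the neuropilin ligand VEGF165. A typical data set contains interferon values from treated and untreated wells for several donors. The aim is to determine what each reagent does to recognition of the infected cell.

The usual first move is to look up a reagent's effect on free virions and expect the same in co-culture. However, infected cells hold their virus in a surface biofilm, where competitors may not reach it. VEGF165 can reduce free-virion binding yet leave cell-associated virus unaffected. Heparin, being long and highly charged, may additionally bridge biofilm and pDC. **With intact infected cells, expect heparin to increase contacts and interferon.**

First establish the form of the virus and the timing of addition in any result you borrow. Heparin present during biofilm extraction may loosen the matrix, which makes that a different experiment. Then proceed in order.

1. Test contact dependence with infected-cell supernatant and a 0.4 µm transwell.
2. Check pDC responsiveness to a soluble TLR7 agonist, both alone and with the reagent.
3. Seed about 20,000 cells of each type with graded doses, including none. Measure interferon at 20–24 hours, comparing within one donor and one infected line.
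4. Count contacts at 4–5 hours, using fluorescent infected cells in low-adherence plates. Harvest gently, fix, stain for CD123, and acquire about 8,000 events by imaging flow cytometry, rejecting false pairs.
5. Calculate conjugates / (conjugates + single pDCs + single infected cells), holding the seeding ratio fixed.
6. Repeat the stimulation using biofilm prepared without heparin. Enhancement here cannot be attributed to cell pairing.
7. Assay transmission to reporter T cells separately, because heparin can raise sensing without detectably altering it.
8. Include the envelope's receptor-binding domain, which should reduce binding, interferon and transmission.

An adhesion effect is supported when conjugates and interferon both increase and the agonist response does not. The evidence for heparin is slender, and bridging is unproven. Use the dose series to establish magnitude, and do not extend the prediction to free virions, disrupted matrix or other viruses.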